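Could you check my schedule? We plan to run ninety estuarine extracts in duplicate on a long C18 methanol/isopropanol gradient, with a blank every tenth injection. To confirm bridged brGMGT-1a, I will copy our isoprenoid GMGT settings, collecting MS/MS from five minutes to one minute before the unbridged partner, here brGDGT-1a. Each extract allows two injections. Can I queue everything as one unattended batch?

Before you do, notice that one setting was established for a different family from the one you are measuring. A transferred setting assumes that the newcomer behaves like the original, and misses by however much they differ. People delivering genes meet this when a dose worked out on cells with an efficient entry receptor achieves very little in cells that have only an inefficient one.

Your window treats a branched lipid as an isoprenoid, and is likely to close before the target arrives. You could use up every extract without acquiring one confirming spectrum.

Although bridged isoprenoids run early, brGMGT-1a comes just after brGDGT-1a, in two peaks roughly 0.4 and 0.7 minutes later. We don't know why, and the figures rest on one gradient, so split your booking.

In the first session, run a characterised brGMGT-containing extract, fragmenting m/z 1019.994 throughout. Start looking in the minute after brGDGT-1a at 1022.010. True candidates should show suppressed loss of a whole alkyl chain, unlike the isomeric brGDGT-1b. Compare the distribution with a normal-phase run of that extract. Then reset the window to cover both confirmed peaks, with room for drift, and queue the ninety samples.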